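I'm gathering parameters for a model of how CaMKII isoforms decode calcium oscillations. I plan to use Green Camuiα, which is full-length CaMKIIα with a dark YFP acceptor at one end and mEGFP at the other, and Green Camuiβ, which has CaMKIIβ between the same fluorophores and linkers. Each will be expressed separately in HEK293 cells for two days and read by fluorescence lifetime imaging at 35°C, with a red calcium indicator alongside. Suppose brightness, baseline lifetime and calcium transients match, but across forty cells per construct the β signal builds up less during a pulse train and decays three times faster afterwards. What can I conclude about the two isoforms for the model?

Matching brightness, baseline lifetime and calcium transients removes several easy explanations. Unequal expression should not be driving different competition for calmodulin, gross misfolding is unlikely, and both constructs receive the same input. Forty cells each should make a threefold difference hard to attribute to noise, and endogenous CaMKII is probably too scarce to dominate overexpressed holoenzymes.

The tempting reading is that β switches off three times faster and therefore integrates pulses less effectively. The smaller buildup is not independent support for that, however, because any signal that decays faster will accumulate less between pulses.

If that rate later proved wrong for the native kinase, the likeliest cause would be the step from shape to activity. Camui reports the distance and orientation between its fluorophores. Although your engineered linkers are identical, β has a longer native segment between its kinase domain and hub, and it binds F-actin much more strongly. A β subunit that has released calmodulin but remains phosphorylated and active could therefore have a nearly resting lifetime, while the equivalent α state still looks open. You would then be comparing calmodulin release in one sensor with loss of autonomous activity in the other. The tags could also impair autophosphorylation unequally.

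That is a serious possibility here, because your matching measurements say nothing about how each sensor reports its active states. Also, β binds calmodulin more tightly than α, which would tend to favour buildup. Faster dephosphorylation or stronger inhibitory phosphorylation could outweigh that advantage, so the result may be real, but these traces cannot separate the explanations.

How could identical tags impair autophosphorylation in just one isoform? The reaction takes place between adjacent subunits, so it depends on an assembled ring. One fluorophore is attached next to the hub that builds that ring, and its being tolerated in α does not guarantee the same in β. If much of the β sensor were left in small oligomers, it could respond to calmodulin yet hold little activity between pulses. That would produce your traces despite tighter calmodulin binding.

None of your matched measurements establishes how many subunits are joined together. Faulty assembly is therefore a real risk, although only a measurement can say whether it occurs or how much of the threefold gap it explains.

For now, conclude that the sensors behave differently and keep the ratio out of the model's isoform parameters. I would first size both in HEK293 lysate by fluorescence size-exclusion chromatography, against singly tagged versions of each kinase. If β runs small, change its tagging until it assembles and then remeasure the kinetics. I am confident that the present traces cannot establish a native isoform difference, though one may exist.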